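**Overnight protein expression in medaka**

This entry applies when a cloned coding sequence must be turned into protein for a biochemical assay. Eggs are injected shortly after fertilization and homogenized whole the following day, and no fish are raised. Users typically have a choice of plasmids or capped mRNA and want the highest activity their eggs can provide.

1. Choose an ef1αA Ds plasmid. It resembles β-actin plasmid and mRNA in cytoplasm, but it alone gains substantially in yolk.
2. Inject the yolk at the one-cell stage with 2–4 nL of 10 ng/µL plasmid and 100 ng/µL Ac mRNA. Expect roughly 3.5 times the activity of conventional cytoplasmic injection, with somewhat fewer survivors.
3. Retain the yolk when harvesting after one day at 28°C, because protein outside the embryo counts too.
4. Compare lysate activity from both sites for each new protein, since supporting evidence is limited.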